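How much does the right size prove? Very little, judging by this week's reading.

Purified pairs of the receptors EGFR and HER2 can be heavily mixed with EGFR paired with itself. How the unwanted pairs survive affinity purification is unknown, but they can leave a sizing column alongside the wanted ones, so the preparation looks pure.

Likewise, a large circular bacterial plasmid, once cut open, can travel through a gel to the very spot occupied by a linear one. Someone counting bands records one plasmid where there are two. In both cases, a shared size lets one thing pass for another.

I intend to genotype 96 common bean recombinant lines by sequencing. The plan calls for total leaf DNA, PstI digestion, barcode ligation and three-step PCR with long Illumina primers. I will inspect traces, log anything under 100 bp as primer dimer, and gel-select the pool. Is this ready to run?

My logging rule turns a length into an identity, so anything else that short would be filed under the familiar name. Dimer is my expected plasmid, and a product copied from leaf DNA could be the hidden one. I would blame the reagents for it. Worse than a miscount, it would compete with the library before the gel could remove it.

In these bean libraries, a dominant peak near 90 bp is probably a mitochondrial amplicon, apparently started by partly matched primers. I'll therefore make two changes. I'll deplete organelle DNA with 0.5% Triton X-100, collecting nuclei at 200 g for 10 minutes before extraction. I'll also switch to two-step PCR, annealing and extending at 72°C. Then I'll read the traces before selecting 200 to 500 bp.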